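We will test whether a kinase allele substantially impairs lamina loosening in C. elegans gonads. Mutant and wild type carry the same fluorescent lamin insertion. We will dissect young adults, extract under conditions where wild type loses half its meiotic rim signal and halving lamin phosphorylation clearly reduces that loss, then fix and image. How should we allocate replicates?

Unequal tagging would be the usual concern, but the insertion is shared. More relevant to replication is the reliance on one outcome, because no sample size rescues a readout stuck at its maximum. Bees, for instance, can respond equally to well and poorly learnt odours, probably because strong scents saturate the response. Standard extraction can likewise strip lamin from partial mutants whose rim-to-interior shift is defective, probably because residual phosphorylation suffices.

That requires spare capacity, however. Your extraction is mid-range and responds to halved phosphorylation, so spend your replicates on it as planned.

1. Prepare both genotypes and the usual resistant control together.
2. Express meiotic rim intensity as a percentage of mitotic rim intensity within each gonad.
3. Set the number of gonads from pilot variance.
4. Compare genotypes, counting each gonad as one replicate.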